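Dear student,

Supports that seem inert can hold molecules through many weak contacts.

Nitrocellulose is supposed to keep RNA that is crosslinked to protein and let free RNA through. Some brands keep free RNA as well, exaggerating the bound signal. The mechanism is unknown, so only the pattern carries over.

Absorbents for collecting salmon mucus err in the other direction. Gauze lowers the antibody reading, while wipes lower that of another immune protein, probably by binding it. Both cases appear to involve a solid keeping what should go free. Now consider your project.

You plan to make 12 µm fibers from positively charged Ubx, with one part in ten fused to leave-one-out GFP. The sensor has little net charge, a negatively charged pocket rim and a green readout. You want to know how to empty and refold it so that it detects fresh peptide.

Your fiber is the absorbent, and the rim is what it probably catches, whatever the protein's overall charge. With the pocket obstructed, peptide would read falsely absent. Changing materials would mean abandoning Ubx, so change the liquid.

Include 1.25 M NaCl both when stripping in 100 mM glycine-HCl, pH 2.0, and in three refolding washes of 100 mM sodium phosphate, pH 8.0. Experience with this sensor, though limited, puts the useful range at 1.0–1.25 M. Dropping to 0.5 M fails to restore binding, while raising it to 1.5 M buries the response in background.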